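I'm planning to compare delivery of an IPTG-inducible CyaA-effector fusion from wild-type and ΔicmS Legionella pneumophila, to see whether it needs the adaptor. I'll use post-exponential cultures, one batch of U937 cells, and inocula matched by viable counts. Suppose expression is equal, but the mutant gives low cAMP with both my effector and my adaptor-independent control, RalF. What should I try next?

Many people would suspect fewer live bacteria in the mutant inoculum, but your viable counts exclude that. Look instead at using a whole-gene deletion to ask about one role. Proteins often hold up neighbouring machinery, and when that fails too, the role you care about looks bigger than it is. Antibody mappers meet a similar problem: a mutation that fills one gap in HIV's sugar shield also blocks antibodies to an adjacent site, which then get miscounted as gap binders.

Your adjacent casualty is DotL, the coupling protein of the Dot/Icm exporter. Without IcmS, the ClpAP protease degrades it as cells enter stationary phase. That would explain RalF, and would make your effector look dependent whether it is or not. Matching the cultures more carefully won't help, since the wild type keeps its DotL.

Try younger cultures. Dot/Icm is already active in growing cells, and your promoter supplies the fusion, so you needn't wait for motility. Follow DotL with hourly blots, or, if you have no antibody, find the period when both strains export RalF equally. Add IPTG in early exponential phase and give it about 2.5 hours, starting sooner if that would overrun the window. Harvest both strains in late exponential phase, while density is climbing and before DotL drops.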